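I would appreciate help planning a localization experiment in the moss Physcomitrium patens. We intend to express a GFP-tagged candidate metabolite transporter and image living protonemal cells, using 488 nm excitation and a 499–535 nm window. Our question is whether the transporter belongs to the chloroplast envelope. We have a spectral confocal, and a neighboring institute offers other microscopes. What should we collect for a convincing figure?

Begin by imaging GFP-free moss at exactly the settings you will use for the tagged line. In Nicotiana benthamiana mesophyll protoplasts expressing aquaporin fusions, chloroplasts can give their own green rim, which passes for envelope labeling. That is where the effect is established, so you need to measure it in moss. Neither a neat ring nor chlorophyll's red emission peak excludes it.

1. Match the material. Give both lines the same medium, light, age, mounting and, as far as possible, transformation history, because stress can change autofluorescence.
2. Hold laser power, gain, pinhole and processing constant. Measure rim brightness in many cells from two preparations of each line. This captures background from whichever pigment produces it.
3. If control rims are missing or much weaker, keep your settings and go to step 6. If they are comparable, those pictures cannot establish the location.
4. For a doubtful rim, ask the neighboring institute for fluorescence lifetime imaging. Include moss with unmistakable GFP, such as a plasma membrane label, and look for its lifetime among the rim's components. If it is absent, report that envelope GFP was undetectable, allowing that very small amounts could be missed.
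5. If that equipment is unavailable, scan excitation and emission on your confocal and reimage both lines. Start near 482 nm excitation with detection at 525–542 nm. This combination can give clean protoplast images, but it has not been compared with standard settings on one microscope. Confirm that genuine GFP remains bright, since the narrow window could conceal weak labeling.
6. Use envelope and cytosolic markers, plus markers for nearby membranes, to locate any verified signal. Immunogold labeling can add independent support.

Put the matched control beside the tagged line in your figure. Label the transporter as an envelope protein only if its rim differs from or clearly exceeds background and follows that membrane.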